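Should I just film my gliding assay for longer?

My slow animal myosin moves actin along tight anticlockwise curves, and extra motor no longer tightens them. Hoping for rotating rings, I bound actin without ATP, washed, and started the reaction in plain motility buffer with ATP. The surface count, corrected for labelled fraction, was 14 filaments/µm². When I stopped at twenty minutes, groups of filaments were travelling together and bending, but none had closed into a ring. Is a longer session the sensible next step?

Movies like yours arise because rings take time to assemble. Filaments initially travel along the direction of perfusion, collide, and gradually curve away together into closed paths. With a slow motor, twenty minutes can easily end partway through that process.

Waiting is a poor remedy when a chamber holds several tens of filaments/µm², because crowding appears to lock in the streams and few rings ever emerge. Your washed surface has 14, close to the usual target of 15. So yes, keep your loading and record for longer.

1. Prepare a fresh chamber with the same motor coating and actin mixture. Bind, wash and add ATP in the same order, and take your routine count.

2. Choose a field large enough for several rings. Their diameter will probably be at least 115/κ µm, where κ is your single-filament curvature in degrees/µm, and the outer edge may be a few times wider.

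3. Include an ATP-regenerating system and seal the chamber, so that it neither runs out of fuel nor dries.

4. Record from ATP addition for at least 90 minutes, since slow myosins can need 60–90. Space the exposures and close the shutter between them to preserve the fluorescence.

5. Check that filaments are still gliding at about their initial speed near the end. A stalled surface tells you nothing about ring formation.

6. Score rings late in the movie, because the first ones sometimes dissolve. Accept those that hold their position and rotate anticlockwise overall, even if roughly one filament in ten goes the other way.

Treat the timing as approximate, since most guidance for this assay comes from one fast plant motor. You can check it for your own protein by plotting ring number against time and seeing whether it levels off before you stop.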